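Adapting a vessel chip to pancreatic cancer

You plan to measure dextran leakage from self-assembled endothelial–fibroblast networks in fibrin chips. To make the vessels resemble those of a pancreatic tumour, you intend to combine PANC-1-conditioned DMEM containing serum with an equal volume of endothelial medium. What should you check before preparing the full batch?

The equal-volume mixture deserves attention, because a leakage assay requires tracer to reach the lumens first. With HCT116 medium, that proportion produces extreme vessel shapes and undependable flow, although the evidence is descriptive. One-third leaves vessels perfusable and about 50% broader. Where the limit lies for PANC-1 medium remains open.

**What to check:** Set up a few chips each at zero, one-third and one-half conditioned medium, starting at 48 hours. Add a group with one-half cell-free DMEM plus serum, and match final supplement concentrations. Examine dextran filling and diameter on day seven. A plate marker cannot replace this check, since it can keep rising at doses that impair flow.

**What to change:** If unconditioned networks fill poorly and you withdrew VEGF and FGF, first try keeping them in. When unconditioned networks fill well, failure at one-third calls for a lower fraction, while failure in the cell-free group is a reason to try conditioning in endothelial medium.

Prepare the full batch only at a fraction that reshapes the vessels and still lets them fill reliably.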